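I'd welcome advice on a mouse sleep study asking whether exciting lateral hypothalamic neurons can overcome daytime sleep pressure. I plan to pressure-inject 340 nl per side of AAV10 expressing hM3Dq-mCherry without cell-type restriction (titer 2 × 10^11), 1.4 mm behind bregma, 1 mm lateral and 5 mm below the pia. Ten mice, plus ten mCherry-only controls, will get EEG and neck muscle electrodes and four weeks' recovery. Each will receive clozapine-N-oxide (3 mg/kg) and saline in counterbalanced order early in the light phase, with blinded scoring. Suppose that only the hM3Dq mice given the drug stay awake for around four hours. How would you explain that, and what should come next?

Let's imagine we credited the lateral hypothalamus and later proved wrong. Where could the error have entered? Saline covers handling, and the mCherry mice cover surgery, virus and the effects of clozapine-N-oxide itself. What neither can tell us is where the responsible receptor-bearing cells sit.

One candidate is the histaminergic tuberomammillary nucleus, roughly 1 mm behind our target. Our 340 nl makes a sphere about 0.4 mm in radius, or roughly 0.7 mm if it fills only extracellular space. Expression could therefore graze that region in some animals. To explain four hours of waking across the group, however, we would need substantial, consistent transduction at the far edge of a modest-titer injection, while the much better transduced centre contributed little. Since that centre contains well-established wake-promoting neurons, this is unlikely.

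Closer tissue, particularly the zona incerta along the pipette track, is more likely to pick up some virus. It could contribute, but we can size that up by mapping mCherry-positive cell bodies and asking whether mice with confined expression respond just as strongly. We should count cell bodies because labelled axons will extend well beyond the injection.

Our best explanation is therefore the direct one: exciting lateral hypothalamic neurons is sufficient to override daytime sleep drive for around four hours, a duration that fits this drug and receptor. Orexin neurons and wake-promoting GABAergic neurons are likely contributors, and their output evidently outweighs that of any sleep-promoting MCH neurons we also recruit.

Next we should map expression and drug-induced c-Fos, with histidine decarboxylase staining to confirm that histamine cells were largely spared. We should also examine recovery sleep and NREM delta power to see whether sleep debt accumulated. Then we can use Cre-dependent vectors to identify the cell type, and inhibition to ask whether normal waking needs it.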